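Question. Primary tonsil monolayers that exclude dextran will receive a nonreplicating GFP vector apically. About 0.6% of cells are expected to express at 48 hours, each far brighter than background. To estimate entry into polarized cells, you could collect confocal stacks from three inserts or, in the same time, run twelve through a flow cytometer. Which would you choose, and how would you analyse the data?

Model answer. Autofluorescence often troubles rare-event counting, but these positives are bright enough to escape it. The more serious issue is that one method infers where a cell was from its presence in a pooled sample. Whenever adjacent compartments go unresolved, one is awarded the other's signal. This is probably why a membrane tension probe reads high around a cell's footprint: the optical slice includes free membrane rising beside the attached part.

Here the adjacent compartment consists of any unpolarized cells atop the monolayer, which leave dextran exclusion unaffected. They encounter the vector first and may expose normally basolateral receptors. At this frequency they could supply every positive, so cytometry might report apical entry into a sheet that admits none.

I would choose the stacks, and would neither flatten them nor score just the top layer. After staining nuclei, ZO-1 and E-cadherin, I would image preselected fields in steps of at most 1 µm. Orthogonal views would separate positives sharing the junctional belt from those above it, and I would report each class separately. Because cells entered within the sheet may later be extruded, I would withhold the word "artifact" until I had compared overlying numbers on unexposed inserts, imaged earlier times and examined apical washes.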